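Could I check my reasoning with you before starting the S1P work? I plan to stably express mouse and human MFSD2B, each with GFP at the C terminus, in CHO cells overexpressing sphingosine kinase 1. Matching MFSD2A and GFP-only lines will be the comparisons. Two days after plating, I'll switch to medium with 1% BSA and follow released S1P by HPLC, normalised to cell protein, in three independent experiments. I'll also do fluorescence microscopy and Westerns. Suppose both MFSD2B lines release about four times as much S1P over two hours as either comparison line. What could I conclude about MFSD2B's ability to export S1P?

Your S1P starts inside the cell, where sphingosine kinase 1 makes it. It can then be dephosphorylated, cleaved by S1P lyase or exported, so greater release could reflect a larger internal supply. To explain your result, though, both MFSD2B lines would need roughly four times the available S1P of both controls, despite sharing the same kinase-expressing parent. That is unlikely, and measuring S1P in the cell pellets would show it directly.

The next step is crossing the membrane, where the GFP tag could affect folding, cycling or surface delivery. Such defects would normally reduce transport and would hardly create a fourfold gain with two orthologues. Your GFP-only line controls for GFP itself, while tagged MFSD2A controls for overexpressing a similar membrane protein. Microscopy and Westerns will show whether the fusions are intact and at the cell periphery. S1P could also escape from damaged cells, but that would require injury specific to both MFSD2B lines, which is unlikely over two hours if the monolayers look equally healthy.

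Once outside, S1P binds the BSA, which keeps it soluble and limits its return to the cells. Some will be degraded or lost during extraction for HPLC, but the same medium and workup should give similar fractional losses across lines. Normalising to protein then accounts for differences in the amount of cells.

You could therefore conclude that both mouse and human MFSD2B promote S1P export from CHO cells, which is good evidence that they are S1P exporters, and that both work with a C-terminal GFP. MFSD2A, provided it is expressed at the surface, shows no comparable activity under these conditions. The fourfold figure describes net release in this system, so it does not establish equal intrinsic rates for the two proteins or their transport mechanism. Your plan is sound as it stands.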